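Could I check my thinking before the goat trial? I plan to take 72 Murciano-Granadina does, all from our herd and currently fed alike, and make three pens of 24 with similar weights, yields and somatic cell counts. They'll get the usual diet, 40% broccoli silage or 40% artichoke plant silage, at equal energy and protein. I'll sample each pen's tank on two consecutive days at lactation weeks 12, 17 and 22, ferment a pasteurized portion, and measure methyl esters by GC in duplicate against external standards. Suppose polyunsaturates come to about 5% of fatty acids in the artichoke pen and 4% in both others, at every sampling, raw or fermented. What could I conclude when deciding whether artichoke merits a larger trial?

Let's start with what the GC sees: methyl ester peaks, which we express as shares of total fatty acids. If artichoke did nothing, could we still get 5% against 4%?

We might have put naturally high-polyunsaturate does in one pen, and that difference would persist through every sampling and fermentation. So let's size it. If does vary with a standard deviation of roughly 0.5 to 0.8 percentage points, the difference between two means of 24 has a standard error of about 0.15 to 0.25. We would need a chance imbalance of four or more standard errors, among matched animals from one herd on one diet. That is unlikely, and with no diet effect we'd expect all three tanks within a few tenths of a point.

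Could something else give the signal? A forage-derived compound might overlap a polyunsaturate peak, but it would have to amount to about 1% of all fatty acids, which is a lot for such minor components. The share could also rise because other fatty acids fell, but their output would have to drop by about a fifth. That is unlikely at equal energy and protein, and it would show in milk fat yield.

So we could reasonably conclude that the artichoke ration probably raises the polyunsaturated share by about a quarter, and that the gain survives pasteurization and fermentation. With one pen per diet, the repeated samples show persistence, while a formal error estimate for the diet effect must await replicated pens. For the decision at hand, this is enough: artichoke merits the larger trial.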